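When can a total stand in for one of its parts? The enzyme Sirt4 removes acyl groups from peptides, releasing nicotinamide from a cofactor as it does so. Yet a hydroxymethylglutaryl peptide also triggers release without being converted, so counting nicotinamide exaggerates the product. A total is a fair substitute only when nothing else adds appreciably to it.

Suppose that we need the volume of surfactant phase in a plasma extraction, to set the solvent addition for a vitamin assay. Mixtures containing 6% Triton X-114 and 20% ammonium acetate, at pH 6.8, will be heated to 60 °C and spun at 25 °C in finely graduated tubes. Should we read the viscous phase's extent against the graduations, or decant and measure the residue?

The second method substitutes everything retained for the one phase wanted, and will run high if anything else is retained. The residue corresponds to all the nicotinamide, and trapped aqueous liquid to the unproductive release. We would overestimate the extract and add too much solvent. Reading both boundaries of the viscous phase is sounder.

An enzyme assay can be rescued by a calibrated correction, but this surplus must physically go, since it dilutes the analyte and carries salt. At 20–30% ammonium acetate, the surfactant can settle between two aqueous layers, and only the upper pours away. After decanting, therefore, guide a microsyringe to the tube bottom and slowly draw off the lower layer. Confirm the volume of the isolated phase, then dilute it.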